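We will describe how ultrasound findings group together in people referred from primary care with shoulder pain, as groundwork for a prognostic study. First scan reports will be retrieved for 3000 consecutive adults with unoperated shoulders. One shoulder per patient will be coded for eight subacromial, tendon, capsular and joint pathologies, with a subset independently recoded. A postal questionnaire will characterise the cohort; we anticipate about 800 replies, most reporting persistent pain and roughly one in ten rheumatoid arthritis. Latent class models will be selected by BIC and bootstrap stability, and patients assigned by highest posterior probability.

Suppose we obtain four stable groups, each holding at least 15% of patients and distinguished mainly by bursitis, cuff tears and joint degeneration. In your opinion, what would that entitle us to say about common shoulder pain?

The design suits a descriptive question. Consecutive sampling limits selection among those scanned, coding one shoulder avoids counting a patient twice, and independent recoding checks that reports are interpreted consistently. Because the classes come from all 3000 reports, the modest questionnaire response does not determine who enters the model.

I did wonder whether rheumatoid arthritis could be producing the groups, since it can cause bursitis, tendon damage and joint changes. If one in ten held for the whole cohort, there would be about 300 affected patients, whereas the smallest group contains at least 450. That proportion may also be generous, because people with chronic symptoms are probably more inclined to reply, and self-reports often confuse rheumatoid arthritis with osteoarthritis. Even to dominate the smallest group, over three quarters of these patients would have to share one ultrasound pattern. That is unlikely for a disease with such varied shoulder findings, in people who also develop ordinary cuff disease. Moreover, bursitis, tears and degeneration are all common without it. These patients could shift group sizes and profiles somewhat, but they are unlikely to account for the structure, and they are a real part of the referred population.

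BIC and bootstrap stability would support four classes as a reproducible summary of these reports. The classes describe which findings occur together, while their relationship to symptoms and recovery is the question for the planned prognostic study.

We would be entitled to say that, among adults referred from primary care for ultrasound of a painful, unoperated shoulder, reported findings fall into four common, stable patterns distinguished mainly by bursitis, cuff tears and joint degeneration. That is a sound descriptive classification of common shoulder pain as it reaches the scanner, and a reasonable basis for testing whether the groups fare differently.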